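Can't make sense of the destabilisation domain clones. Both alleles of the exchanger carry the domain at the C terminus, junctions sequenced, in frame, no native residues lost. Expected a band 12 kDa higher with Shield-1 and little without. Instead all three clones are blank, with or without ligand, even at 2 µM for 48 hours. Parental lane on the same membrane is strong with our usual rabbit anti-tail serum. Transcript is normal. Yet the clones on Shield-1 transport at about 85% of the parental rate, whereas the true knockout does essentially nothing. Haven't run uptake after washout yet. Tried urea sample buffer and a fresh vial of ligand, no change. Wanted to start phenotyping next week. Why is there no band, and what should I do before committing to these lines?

The fusion has most likely destroyed the epitope. Your anti-tail serum, although polyclonal, may need the free C terminus, which is lost even with every residue retained and which urea cannot restore. Transport at 85% says the exchanger is there and working, and the blank lanes say nothing about depletion.

I'd reblot with anti-FKBP12 that recognises the domain, or an antibody against another part of the exchanger, including parental and knockout lanes. A band 12 kDa higher on Shield-1 would settle it.

Before committing, you need to show that the lines switch off. I'd measure that band and uptake in all three at 24 and 48 hours after washout, against continued ligand and the knockout. If the band falls and uptake approaches knockout levels, phenotyping can go ahead. If they persist, I'd extend the washout, since surface protein may clear slowly, then fall back on an N-terminal domain or dTAG.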